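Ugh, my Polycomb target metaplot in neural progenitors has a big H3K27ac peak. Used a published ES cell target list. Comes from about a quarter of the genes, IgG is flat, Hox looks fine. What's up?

Most likely those genes really are active in your cells. Many ES cell Polycomb targets are bivalent developmental genes that lose H3K27me3 and switch on during neural differentiation, so a quarter is plausible. Flat IgG and well-behaved Hox loci argue against a technical problem.

The quickest check is to look at which genes give the peak and whether they're expressed in your RNA-seq or a matched public dataset. Expect neural regulators such as Pax6, Sox1 and Olig2, depending on regional identity. Then plot H3K27ac and H3K27me3 heatmaps in the same gene order. If the acetylated genes are expressed and have little H3K27me3, redefine your targets using progenitor H3K27me3 or SUZ12 peaks. Alternatively, keep the ES list and plot activated and still-repressed genes separately, defining them by expression or H3K27me3 to avoid circularity.

If they carry both marks strongly, suspect a mixed population, with genes on in some cells and repressed in others. Stain for a few of them, and sort or tighten the differentiation if it's patchy.

If they're silent and the peak is off centre, check for an active neighbouring promoter, and confirm that the list matches your genome build.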